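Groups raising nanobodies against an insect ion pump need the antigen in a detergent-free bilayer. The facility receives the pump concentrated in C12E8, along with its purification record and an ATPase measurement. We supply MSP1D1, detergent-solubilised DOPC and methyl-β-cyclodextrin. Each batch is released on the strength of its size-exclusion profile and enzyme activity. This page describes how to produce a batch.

The key is to assemble briefly at 30 °C and chill afterwards. Working on ice seems safe because DOPC remains fluid, but it yields fewer, more heterogeneous discs. Lipid exchange probably lags behind the rapid capture of detergent.

1. Calculate all the C12E8 present, including that in the lipid stock, using mM = 18.6 × percent (w/v). Concentrators retain micelles, so a tenfold protein concentration raises detergent about tenfold too.
2. In glycerol-free buffer, use about eight MSP1D1 per pump, approaching sixteen at 0.5–1% detergent. More scaffold helps yield more than extra cyclodextrin does, at the cost of additional empty discs.
3. Set up 100 µl trials with added lipid increasing from zero, because the purified pump may bring enough of its own. Take them through the steps below before scaling up.
4. Equilibrate for 5 minutes at 30 °C, so that assembly is warm from its first moment.
5. Deliver one mole of cyclodextrin per mole of detergent in a single addition and mix immediately. Surplus can extract lipid.
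6. Maintain 30 °C for 10 minutes for trials or 15 for millilitre batches. A long wait at 20 °C gains nothing, while 40 °C adds little and endangers the protein.
7. Pellet aggregates at 100,000 × g for 20 minutes at 4 °C, then run size exclusion cold without detergent.
8. Judge peak height and width at 280 nm, because scaffold fluorescence changes with temperature and detergent. Verify that pump and scaffold emerge together before empty discs.
9. Resolubilise a sample with detergent and substrate, and compare turnover per enzyme with the incoming material to detect heat damage.

The size of the cold penalty for loaded discs is unknown. For a fragile pump, test aliquots and take the lowest temperature giving both a sharp peak and retained activity. If you change detergent, lipid or scaffold, first vary temperature and time with empty discs.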